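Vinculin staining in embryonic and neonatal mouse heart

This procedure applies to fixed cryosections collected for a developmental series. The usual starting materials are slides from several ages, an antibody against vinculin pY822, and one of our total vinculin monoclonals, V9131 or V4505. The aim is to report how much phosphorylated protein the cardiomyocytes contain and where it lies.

1. Draw measurement regions from alpha-actinin for myocytes and N-cadherin for junctions, never from total vinculin. This matters most, because both monoclonals miss the cytoplasmic puncta that carry most pY822. Epitope concealment through altered conformation is a possible, unproven explanation.

2. Include embryonic day 13.5 or newborn tissue alongside uninjured adult heart, so that you have high and low references.

3. Capture complete cells in thin, high-magnification confocal planes, since thick projections blur puncta and border-only views omit them.

4. Verify that puncta vanish in newborn Y822F tissue, because overlap cannot establish specificity here. Phosphatase treatment and another phospho-antibody are less decisive substitutes.

5. Set thresholds from negative controls, subtract background, and average pY822 over the full myocyte area. Report location as junctional mean divided by cytoplasmic mean. Do not interpret pixelwise phospho-to-total ratios as occupancy, since the channels represent different pools.

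6. Confirm age trends by denaturing immunoblot, where the protein is unfolded. The phospho-band divided by the total band should fall as hearts mature.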